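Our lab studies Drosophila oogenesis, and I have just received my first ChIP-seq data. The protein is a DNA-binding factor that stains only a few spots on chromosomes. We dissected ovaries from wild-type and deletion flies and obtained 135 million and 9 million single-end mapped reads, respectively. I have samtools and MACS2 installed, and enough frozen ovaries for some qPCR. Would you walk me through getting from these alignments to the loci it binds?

Your ChIP is fifteen times deeper than its control, and you expect few sites. In that situation, build the analysis on several thinned copies of the ChIP library. MACS2's own depth correction does not behave like thinning, and the unthinned file may give only about half as many peaks.

1. Measure fragment length, L, with a strand cross-correlation tool, and note the relative strand correlation. It is a better quality guide here than a normalized strand coefficient under 1.05 or a fraction of reads in peaks under 1%, both of which are expected.

2. Make the thinned copies before any duplicate removal. A target of 13.5 million reads divided by 135 million gives 0.1, so run `samtools view -b -s 1.1 ovary.bam > thin1.bam`. Use 2.1, 3.1, 4.1 and 5.1 for four more. This step matters most.

3. For each copy, run `macs2 callpeak -t thin1.bam -c deletion.bam -g dm -q 0.05 -n thin1`, adjusting the names.

4. Run the same command on the original file. If it returns fewer peaks, treat it purely as a diagnostic. Please don't skip this, because experience with the effect is confined to one factor and an early MACS2, and your flies may behave differently.

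5. Call the copies again, replacing `-q 0.05` with `-p 0.001 --scale-to large --nomodel --extsize L`. These lists are meant to be long and noisy.

6. Run irreproducible discovery rate (IDR) analysis on all ten pairs, and retain the peaks that consistently meet 0.01.

7. Compare the survivors with step 3. A match suggests that loosening the threshold uncovers nothing further. If they conflict, thin to other depths and look for a list that holds steady.

8. View wild-type and deletion coverage around functionally related genes. Faint sites can elude all these calls, and they belong in a separate table.

9. Use your frozen ovaries for ChIP-qPCR in both genotypes. The copies all descend from one library, so their agreement cannot exclude its artifacts.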